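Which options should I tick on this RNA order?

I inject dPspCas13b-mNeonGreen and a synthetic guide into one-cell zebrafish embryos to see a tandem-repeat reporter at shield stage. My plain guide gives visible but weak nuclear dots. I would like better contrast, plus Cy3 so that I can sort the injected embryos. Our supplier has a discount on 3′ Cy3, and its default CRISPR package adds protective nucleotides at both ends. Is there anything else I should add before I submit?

**Best answer:** Skip both offers and ask for **5′-Cy3-spacer-repeat-3′-OH**, HPLC purified, with a note saying "no modifications in the direct repeat."

The default package suits Cas9. Your guide's 3′ end belongs to the repeat that PspCas13b has to recognize, and Cy3 there can wipe out the dots you already have. The embryos would still glow red, so you might never suspect the guide. On the free 5′ spacer end, Cy3 by itself gives better signal-to-noise than plain RNA. You may also add 2′-O-methyl phosphorothioate to the first three nucleotides. If you ever switch to RfxCas13d, its spacer end is 3′.

Premix roughly 5.6 µM protein with 8.4 µM guide and inject 1 nL. Run your old guide and a non-targeting one alongside, count nuclear dots in green while ignoring big nucleolar blobs, and verify them by single-molecule FISH.

The support for the warning is limited, and not every repeat modification is necessarily harmful. Still, you don't need protection there to reach shield stage.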